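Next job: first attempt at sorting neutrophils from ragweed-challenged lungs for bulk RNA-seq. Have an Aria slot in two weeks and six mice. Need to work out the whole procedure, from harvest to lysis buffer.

I'll use a short digest and sort straight into lysis buffer, rehearsing through to RNA next week on a spare challenged mouse, since neutrophils have little RNA and plenty of nuclease activity.

I'll harvest 6 to 24 hours after the last challenge, perfuse with 10 mL cold PBS, mince, and digest for 25 to 30 minutes at 37°C in 1 mg/mL collagenase D with 0.1 mg/mL DNase I. Everything then stays cold in PBS with 2% FBS and 2 mM EDTA, apart from one minute of ACK after straining at 70 µm.

After ten minutes of Fc block, I'll stain for 20 minutes with CD45, CD11b, Ly6G (1A8) and Siglec-F, wash, filter and add DAPI. I need single stains and Siglec-F and Ly6G FMOs. The gate is live CD45-positive, CD11b-positive, Ly6G-high singlets, excluding Siglec-F-high, high side scatter eosinophils. Eosinophils in allergic lungs can carry low to moderate Ly6G, and some lung neutrophils express Siglec-F too, so I'll check the gate with a cytospin at the rehearsal.

Using the 100 µm nozzle at 20 psi, 4°C and purity mode, I'll collect 50,000 cells per mouse into 750 µL TRIzol LS, top up to 1 mL with water, vortex and freeze on dry ice. A separate aliquot in buffer checks purity, aiming above 95%.

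I'll extract all six together with column cleanup and DNase, then request low-input libraries. If sorting is slow, I'll pre-enrich by negative selection, and if the RNA is degraded, use random-primed libraries.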